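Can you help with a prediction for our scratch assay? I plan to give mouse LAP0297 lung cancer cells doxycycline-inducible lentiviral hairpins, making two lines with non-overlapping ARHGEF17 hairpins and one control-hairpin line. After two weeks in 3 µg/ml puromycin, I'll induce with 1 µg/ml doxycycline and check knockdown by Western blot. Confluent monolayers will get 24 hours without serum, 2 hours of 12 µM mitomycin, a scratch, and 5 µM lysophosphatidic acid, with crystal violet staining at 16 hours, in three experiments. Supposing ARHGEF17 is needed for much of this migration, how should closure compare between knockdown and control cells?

Lysophosphatidic acid signals through G protein-coupled receptors to RhoA, and ARHGEF17 is a Rho exchange factor that can help drive the contraction and adhesion turnover needed for movement. Serum starvation lowers background signalling and mitomycin largely stops division, so closure over 16 hours should mainly reflect migration. If ARHGEF17 is needed for much of that response, depleting it should slow the advancing edges.

A hairpin could also slow cells by silencing an unintended gene. For that to explain a shared result here, though, two non-overlapping hairpins with different seed sequences would each have to hit some other gene needed for migration. That is unlikely, and it is the reason two independent hairpins are persuasive. The control-hairpin line shares the lentiviral transduction, puromycin selection, doxycycline and general burden of hairpin expression, while the Western blot confirms that the intended protein has fallen. Off-target silencing therefore gives no good reason to change the prediction.

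Both induced knockdown lines should close substantially less of the scratch than the control line across your three experiments. At 16 hours, crystal violet should show control cells well into the gap and a wider clear strip in both knockdowns. Some movement should remain, because depletion is rarely complete and other exchange factors still operate, and if the hairpins differ in efficiency, the stronger one will probably leave the wider gap.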